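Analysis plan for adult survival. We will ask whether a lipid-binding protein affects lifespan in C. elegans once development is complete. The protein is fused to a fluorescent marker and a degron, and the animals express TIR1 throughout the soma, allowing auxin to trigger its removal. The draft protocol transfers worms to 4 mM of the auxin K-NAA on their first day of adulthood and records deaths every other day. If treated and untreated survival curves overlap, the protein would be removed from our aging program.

Overlapping curves on K-NAA alone will not be grounds for removal. In C. elegans larvae with soma-wide TIR1, the auxin used changes the phenotype: NHR-25 depletion at 4 mM produces no arrest with K-NAA but arrests most animals with IAA. Nor is IAA always harsher, since NHR-23 depletion kills some larvae only on K-NAA. Whether this extends to depletion in adults is not established. If it does, the draft could miss a real effect on survival, so we will compare both auxins.

**Groups.** Synchronized young adults will be randomly assigned to 4 mM IAA, matched ethanol, 4 mM K-NAA or plain medium. A 400 mM IAA stock makes the ethanol match 1%. The TIR1-only parent will receive the same four treatments, revealing any effect of the chemicals themselves on lifespan. Each of the eight groups will start with at least 100 animals.

**Measurements.** We will follow the worms until death, transferring them away from progeny and censoring those that are lost. Fluorescence will be assessed in treated siblings of the same age, after no less than two hours on auxin.

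**Comparisons.** IAA will be compared with ethanol, and K-NAA with plain medium. Each effect will be set against the corresponding effect in the parent and reported with a confidence interval. Data from the two auxins will not be pooled.

**Decisions.** If both give the same change with healthy controls, either may be used for later survival work in this strain. If they disagree, we will repeat on fresh plates and report each outcome. If neither changes survival and fluorescence persists, the result is inconclusive. If fluorescence is absent, an undetectable remainder could still be functional, so we will examine a null allele, allowing for its effects on development. The protein stays in the program until these steps are complete.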